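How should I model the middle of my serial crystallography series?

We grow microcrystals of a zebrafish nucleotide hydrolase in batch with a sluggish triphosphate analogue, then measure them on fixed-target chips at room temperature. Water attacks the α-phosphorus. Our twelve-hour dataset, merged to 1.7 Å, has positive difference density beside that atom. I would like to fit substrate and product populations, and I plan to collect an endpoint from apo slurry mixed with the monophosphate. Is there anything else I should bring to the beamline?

Best answer: Bring a batch of the same analogue slurry that has been left to react completely. Use that as your endpoint, with the monophosphate soak as a comparison.

Hydrolysis turns the phosphate inside out, leaving the incoming oxygen opposite the broken bond. That arrangement can survive after the metal and leaving group have disappeared from the map. Monophosphate supplied from outside may bind in a relaxed orientation with that oxygen position vacant. Fit with it and the leftover peak will resemble a pentacovalent intermediate. Merging many microcrystals does nothing to remove this problem.

Add no further analogue. Wait roughly 3/k, where k is the observed first-order hydrolysis constant, and load chips at several ages. Accept an endpoint when omit maps show a sharp monophosphate and no β- or γ-phosphate. Build it from that density, then refine it at 1 − q against substrate at q in the twelve-hour data, keeping both tetrahedral. Take q from the leaving group if it departs after cleavage.

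The pose difference is known from just one enzyme, so overlay your two endpoints and see which fills the peak.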